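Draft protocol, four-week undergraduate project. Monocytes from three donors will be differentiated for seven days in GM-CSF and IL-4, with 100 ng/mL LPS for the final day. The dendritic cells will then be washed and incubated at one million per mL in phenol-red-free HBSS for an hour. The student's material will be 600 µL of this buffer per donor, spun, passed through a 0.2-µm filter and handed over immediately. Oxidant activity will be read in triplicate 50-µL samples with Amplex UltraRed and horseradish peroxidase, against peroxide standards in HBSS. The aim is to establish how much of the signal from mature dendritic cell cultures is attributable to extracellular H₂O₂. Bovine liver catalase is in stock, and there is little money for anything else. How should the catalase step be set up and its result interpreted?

The fluorescence reports conversion of the dye, so I'd first ask what in your samples could cause that besides H₂O₂. Peroxynitrite can drive peroxidase chemistry, but it lasts only seconds at this pH, and its source is gone once the cells are removed. Superoxide will likewise have decayed, largely into the peroxide you want to measure. Released peroxidases would still need peroxide to work. Any conversion by other enzymes or stable oxidants should generally persist after catalase, so the subtraction would correctly leave it out. Background from light and dye oxidation will appear in the blanks too.

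Could catalase lower the signal for the wrong reason? With cells present, it could drain intracellular peroxide or alter their behaviour, but your student receives spun, filtered buffer. Washing and using HBSS also remove most serum and medium components that might interfere, and there is no phenol red. I see no reason here to buy extra scavengers or inhibitors.

Could it miss real peroxide? Yes, if it goes in together with the detection mix, because horseradish peroxidase competes well for low concentrations of H₂O₂. Letting catalase act first solves that. A tired stock would also leave signal behind, and that is easily checked with the standards you already have.

So the ordinary catalase comparison suits this question, and I'm confident in it. On receipt, dispense six 50-µL wells per donor, using 300 of the 600 µL. Give three a small volume of catalase, to a typical 500 U/mL, and three the same volume of HBSS. Leave them for ten minutes at room temperature, then add the detection mix and read them together, with standards and HBSS blanks with and without catalase handled identically. Include a catalase-treated top standard to confirm that it falls to blank.

After subtracting the matching blanks, take untreated minus catalase-treated signal as H₂O₂, and report it for each donor as a percentage of the untreated signal and as a concentration from the curve. That is the extracellular H₂O₂ remaining after an hour of release and consumption, and any remainder is simply catalase-resistant signal.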